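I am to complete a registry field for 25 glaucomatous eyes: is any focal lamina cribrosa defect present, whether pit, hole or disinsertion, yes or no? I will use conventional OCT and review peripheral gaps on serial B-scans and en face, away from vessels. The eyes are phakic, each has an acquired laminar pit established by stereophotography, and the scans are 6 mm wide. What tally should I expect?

Vessel shadows are the usual worry, but I am reading away from vessels.

I am more struck that my views have one source, so one fault could make them all agree. An antibody that binds the very reporter it is meant to validate gives that sort of empty agreement. Here, scleral birefringence can darken intact tissue at the laminar edge, imitating disinsertion across slices and en face. Some of my gaps may well be false.

To corrupt this tally, though, a false gap would have to turn a no into a yes. Every eye already earns its yes through a pit established without OCT. Polarization-independent imaging could erase every marginal gap and leave each entry unchanged. I expect 25 of 25, and will fill in the field from the existing material with no rescans.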